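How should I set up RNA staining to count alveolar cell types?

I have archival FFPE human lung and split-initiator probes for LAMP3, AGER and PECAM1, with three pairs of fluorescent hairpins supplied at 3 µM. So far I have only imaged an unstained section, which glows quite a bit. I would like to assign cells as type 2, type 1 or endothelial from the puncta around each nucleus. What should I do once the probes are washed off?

Best answer: Most people would run the HCR amplification overnight with each hairpin at 60 nM, but that can create puncta where there is no target. Excess hairpins probably adhere to the section or assemble on their own, and your software will count the products as transcripts. Stopping early costs brightness that you cannot spare in lung.

Concentration is adjustable too, so I would go down tenfold, to 6 nM, and still incubate overnight. This has been used to classify lung cells, although the claim of cleaner background comes from a single lab and has not been quantified. Test it on neighboring sections at 6, 20 and 60 nM, pairing each with a slide that gets no probes. One more slide without hairpins shows what the tissue emits by itself. Take the lowest level at which known positive cells remain well detected.

Using V1 = C2 × V2 / C1, a 500 µL mix at 6 nM takes 1 µL of each of your six hairpins plus 494 µL of amplification buffer. Before combining them, give each hairpin 90 seconds at 95 °C on its own, then half an hour in a dark drawer at room temperature. Soak the sections in amplification buffer meanwhile. Put 100 µL of mix under each coverslip and return the slides to the drawer for 12 to 16 hours. Next morning, do four washes in 5× SSC/0.1% Tween 20 (5, 15, 15 and 5 minutes), followed by nuclear stain, autofluorescence quencher and mountant.

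Acquire an empty channel so you can discard autofluorescent cells. Dilate the nuclear masks, count puncta inside them, and threshold each gene at the upper tail of its distribution. Look at the resulting calls to verify that the shapes make sense and the three identities seldom overlap.

Don't treat these numbers as validated molecule counts. If you need those, also try conventional digital HCR (60 nM, 45 to 90 minutes), falling back on integrated intensity where puncta stay fused.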